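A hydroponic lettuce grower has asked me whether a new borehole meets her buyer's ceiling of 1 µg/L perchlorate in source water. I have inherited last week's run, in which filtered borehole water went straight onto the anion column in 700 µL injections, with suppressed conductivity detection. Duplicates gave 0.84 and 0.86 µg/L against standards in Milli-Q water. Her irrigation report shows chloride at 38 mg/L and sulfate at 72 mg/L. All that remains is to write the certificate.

Before signing, I need to know how much perchlorate this run could have missed. Even these modest salt levels leave a tail under the perchlorate peak when I inject so much. My Milli-Q standards have no such tail, and duplicates would share the same bias. I should allow for losing about a third here, and more with a bigger loop or less perchlorate.

Dividing 0.85 by a recovery of 0.7 gives about 1.2 µg/L, so my working conclusion is a probable exceedance. Not every lab sees this effect, so I must test that factor.

I will match the borehole's anions in perchlorate-free water, add 1 and 5 µg/L, and run both at 500 and 700 µL. Recovery is each peak area divided by that of the equivalent Milli-Q standard. I want 85–115% at the lower level, with adequate sensitivity. A good result at 5 µg/L alone would not reassure me.

I will then rerun her water at the better volume against matrix-matched standards, or send it for mass spectrometry. The certificate can wait for that confirmation.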